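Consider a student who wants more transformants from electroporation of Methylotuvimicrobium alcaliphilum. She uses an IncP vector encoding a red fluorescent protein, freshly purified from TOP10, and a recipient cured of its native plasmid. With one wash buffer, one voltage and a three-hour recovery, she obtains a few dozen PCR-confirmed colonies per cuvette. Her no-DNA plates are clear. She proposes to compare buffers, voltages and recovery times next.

She should proceed with the optimization as proposed. Remaking DNA takes priority in this species when its source is unknown or lacks Dcm, with or without Dam, because such preparations can yield no transformants. Her TOP10 host supplies both marks. Competition from the native plasmid, which may hamper IncP vectors by either delivery route, is also absent from her recipient. She can therefore keep her preparation, vary the conditions and include an overnight antibiotic-free recovery. After about three repeats, she should adopt the condition with the highest colonies / (micrograms of DNA × fraction plated).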